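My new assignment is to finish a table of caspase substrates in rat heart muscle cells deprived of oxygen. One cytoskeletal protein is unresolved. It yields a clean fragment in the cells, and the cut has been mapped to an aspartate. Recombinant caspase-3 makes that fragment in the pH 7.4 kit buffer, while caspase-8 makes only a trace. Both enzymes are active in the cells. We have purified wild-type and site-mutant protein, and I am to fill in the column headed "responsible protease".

Writing "caspase-3" now would mistake a ranking in kit buffer for a ranking in oxygen-starved cells, which rely on glycolysis and can turn acidic. I am thinking of gasdermin E, a poor caspase-8 substrate in ordinary buffer but a much better one at pH 6.5. Caspase-8 cuts it at the caspase-3 site, Asp270, and seems to manage without caspase-3 once cells acidify. That has only slender support and may not apply to my protein, so I have to test it.

The pH series matters most. I will mix 25 mM MES and 25 mM HEPES with 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, then bring portions to 7.4, 7.0 and 6.5 at 37 °C. A mock mixture will tell me whether the storage buffers move the pH.

Six tubes cover 2 µM substrate at the three values, with or without 100 nM caspase-8. The blanks matter because a contaminating protease might wake up in acid. Two more tubes at 6.5 test a caspase inhibitor and our mutant, and both should lose the band. The last four test caspase-8 on Bid and caspase-3 on my protein, each at 7.4 and 6.5.

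I will sample at 0, 30 and 120 minutes and compare the fraction cut, f, on a single gel. Dividing −ln(1 − f) by active enzyme concentration and time approximates kcat/Km, if substrate is well below Km. Uniformly feeble cutting would send me to more enzyme or dimer-stabilizing salts.

After that, I need the cytosolic pH during oxygen deprivation, a digest matched to it, and individual knockdowns, since identical fragments cannot identify their maker. About 5 mM ammonium chloride should oppose acidification, which I will confirm by measurement. Any resulting change could also reflect upstream activation, so I will read it alongside the digests. My table entry will give the protease, stimulus and pH together.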